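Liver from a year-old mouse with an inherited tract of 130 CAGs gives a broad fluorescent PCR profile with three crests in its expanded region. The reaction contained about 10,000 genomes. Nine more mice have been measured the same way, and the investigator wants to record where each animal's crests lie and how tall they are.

Each crest grows from whichever templates get copied in the early cycles. With N copies, amplifying fraction e and crest share f, there are about Nef founders, giving relative noise of 1/√(Nef). Five hundred founders give under 5%, whereas five give nearly half. A small e may be why crests shift and change height between reactions, but knowing N cannot settle that. The noise must therefore be measured. Begin with three to five independent PCRs from every liver, match crests across area-normalized traces, and report each crest's mean position and height, standard deviations and detection count.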